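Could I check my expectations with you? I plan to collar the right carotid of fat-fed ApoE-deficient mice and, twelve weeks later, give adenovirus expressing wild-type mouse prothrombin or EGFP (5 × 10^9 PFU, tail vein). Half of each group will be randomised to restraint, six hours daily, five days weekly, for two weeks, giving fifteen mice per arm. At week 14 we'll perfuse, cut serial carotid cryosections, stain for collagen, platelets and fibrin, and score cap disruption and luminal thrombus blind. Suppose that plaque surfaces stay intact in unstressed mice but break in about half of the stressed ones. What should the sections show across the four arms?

Tail-vein adenovirus goes mainly to the liver, so you'll raise circulating prothrombin. That is a zymogen, and it needs a trigger. An intact plaque keeps its tissue factor and collagen away from blood, whereas a broken cap exposes both, letting extra prothrombin yield more thrombin. Would expression last long enough? It should peak in the first week and may then decline, but it generally persists over two weeks, and both prothrombin arms share that time course.

Mice clear small thrombi quickly, so extra thrombin should help a clot grow and survive until perfusion. With only seven or eight disrupted plaques per stressed arm, though, the size of that effect will be imprecise.

I'd expect both unstressed arms to show continuous collagen caps and essentially no luminal thrombus. Both stressed arms should show broken caps in about half the mice. With EGFP, those breaks should carry small mural deposits or sometimes none, while stress plus prothrombin should give the most frequent and largest platelet- and fibrin-positive thrombi, anchored at the breaks.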